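When does a label stop identifying its owner? In Listeria typing, one PCR band pattern normally indicates serotype 1/2b. Some strains of other serotypes have gained or lost marker genes and give identical bands, so the 1/2b tally runs high.

Among mouse abdominal immune cells, CD115 supposedly identifies macrophages, but apparent dendritic cells bear it too and get miscounted. Both rules admit populations that their original validation missed.

Exercise.

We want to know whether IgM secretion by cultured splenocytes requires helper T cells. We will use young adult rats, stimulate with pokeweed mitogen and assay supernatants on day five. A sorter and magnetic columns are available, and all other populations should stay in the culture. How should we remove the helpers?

Solution. Removal needs a rule for recognising the target, and a one-marker rule captures whatever else shares that marker. CD4, the obvious choice, resembles the band pattern or CD115. Here the wrongly captured cells would be physically lost, and their missing antibody attributed to missing help.

Unlike those of mice, most rat marginal zone B cells carry CD4, nearly half at roughly T-cell intensity. Anti-CD4 beads could therefore take half or more of these potential IgM secretors, while sparing follicular cells.

Use the sorter to remove only cells positive for both CD3 and CD4, and compare with identically stained, mock-sorted cells. Count CD45RA-positive, HIS57-bright cells before and after sorting. Their recovery should match that of follicular B cells.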